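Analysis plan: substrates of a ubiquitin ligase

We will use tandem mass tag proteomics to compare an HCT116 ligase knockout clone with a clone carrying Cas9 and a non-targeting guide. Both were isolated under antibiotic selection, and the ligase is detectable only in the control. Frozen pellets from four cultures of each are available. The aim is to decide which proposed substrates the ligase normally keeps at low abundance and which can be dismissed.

Before labeling, we will quantify the ligase in several control clones against serially diluted parental lysate on one immunoblot, correcting for loading. Detection alone is insufficient, because a selected control may retain only a small share of normal expression. Substrates needing abundant ligase would then have accumulated in both clones and appear unaffected. How often selection yields such clones is unknown.

The multiplex will include parental cells and controls close to their ligase level. No substrate will be dismissed using a control whose level is low or unmeasured; such candidates will be listed as unresolved.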